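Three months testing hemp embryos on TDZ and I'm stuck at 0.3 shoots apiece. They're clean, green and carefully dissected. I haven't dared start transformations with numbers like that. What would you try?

I'd start a pilot transformation now. Hemp is recalcitrant, and if those are adventitious shoots, 0.3 per embryo is respectable. More months of adjusting TDZ may gain little, and infection and selection will change the response anyway.

Here is the order I'd work in.

1. Inoculate 100 to 200 explants with a visible reporter such as RUBY or intron-GUS. EHA105 or AGL1 at an OD600 around 0.5, with 100 to 200 µM acetosyringone and two to three days of cocultivation, is a reasonable start. Include uninfected controls with and without selection. This run is to learn whether DNA reaches the cells that make shoots, so don't count on plants yet. Just before inoculation, prick half the embryos, controls included, three to five times in the hypocotyl with a fine needle. Infection often reduces regeneration, but in immature camelina embryos, pricking plus inoculation can give more shoots than either alone. Hemp may differ, so keep a few dishes of each group off selection, all with timentin, and compare shoots per embryo before giving up on this explant.
2. Screen five or six cultivars alongside it, with about 50 explants each on your present medium, because genotype often matters more than hormones. If you use immature embryos, compare ages, starting around 15 days after pollination.
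3. Give TDZ as a pulse. Try 0.1 to 0.5 mg/l for one to two weeks, then move to hormone-free medium or about 0.5 mg/l meta-topolin. Continuous exposure encourages callus and stunted buds.
4. Compare hypocotyls and cotyledonary nodes from roughly week-old seedlings. They can produce shoots with little or no hormone and are much quicker to prepare, so you may get more shoots per hour of work.
5. If transformed callus grows but won't make shoots, add a GRF-GIF construct. It can help in hemp, though modestly, and is most useful when you can segregate it away afterward.

Let the pilot decide where your effort goes. Little reporter signal means delivery needs work, while browning after infection calls for fewer bacteria or a week of recovery on timentin before selection.

Also look at where your shoots arise. If they come from the apex or cotyledon axils, they are probably from existing meristems. Targeting those deliberately is a good fallback, but expect chimeras and confirm transmission in the progeny.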